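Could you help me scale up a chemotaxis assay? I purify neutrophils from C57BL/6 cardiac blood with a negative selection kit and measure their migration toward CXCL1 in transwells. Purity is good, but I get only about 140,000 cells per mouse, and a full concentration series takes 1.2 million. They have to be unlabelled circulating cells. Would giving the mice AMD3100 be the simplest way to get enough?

AMD3100 would raise the blood count, but it would change the population you sample and leave a likely loss untouched. Neutrophils in mouse blood often have platelets stuck to them, which lowers recovery, probably because the kit removes the aggregates. Washing clears only loose platelets. I would try removing platelets from the mice before you collect blood.

1. Stain a blood aliquot for Ly6G and CD41. If few neutrophils are CD41-positive, stop here. Also skip depletion if you need native platelet-neutrophil complexes or platelets from these same mice.
2. Once you have ethics approval, give a platelet-depleting anti-GPIbα antibody intravenously, several hours to a day before collection. Start at about 2 µg/g, or 50 µg for a 25 g mouse, and give controls an isotype antibody. Handle them gently, as they will bleed easily.
3. Check that platelet counts have dropped by over 90%. Use CD41, since the injected antibody can mask GPIbα.
4. Collect terminal blood into anticoagulant, note its volume, and count neutrophils in an aliquot before using the kit.
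5. Divide purified neutrophils by blood volume for yield, and by starting neutrophils for recovery. Recovery tells you whether you lost fewer cells or merely began with more.
6. Repeat the Ly6G and CD41 stain after selection. Compare purity, viability, CD62L, CD11b and migration between groups, and switch only if recovery improves without activation.
7. Divide 1.2 million by the product of your measured yield and blood volume per mouse, then round up to get your donor number.

You might get two to three times as many cells per mL. Support for that figure is limited, and your kit and anticoagulant may change it. No effect on downstream assays has been reported, but let your own migration controls decide.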